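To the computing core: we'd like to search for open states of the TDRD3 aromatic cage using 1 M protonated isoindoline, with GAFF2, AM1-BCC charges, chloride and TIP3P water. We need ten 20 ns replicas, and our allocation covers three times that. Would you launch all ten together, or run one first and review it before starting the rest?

Running out of computer time is the common fear, but your allocation is ample. The choice turns on your packing a partly oily compound in so densely, because such compounds can withdraw into aggregates and do less than their quantity promises. Drug formulators meet this when a heavily loaded gel film releases less than a lightly loaded one, probably because the drug precipitates within it.

Your solvent is the reservoir and the cage is the recipient. If probes are held back, all ten replicas could miss the same open state, and their agreement would look convincing.

We'd therefore run one first. Being charged doesn't keep isoindoline dispersed with these parameters, as its rings π-stack. We'll check cluster sizes and look for a 3.5–6 Å peak in the ring-centre radial distribution. Assuming that stacks persist, we'll put an uncharged dummy atom at each ring centre, with dummy-pair ε = 0.0001 kcal/mol and Rmin = 12 Å, entered in Amber as Rmin/2 = 6 Å. We'll zero its terms with other atom types using ParmEd's changeLJPair, and launch the ten once a repeat shows even mixing.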